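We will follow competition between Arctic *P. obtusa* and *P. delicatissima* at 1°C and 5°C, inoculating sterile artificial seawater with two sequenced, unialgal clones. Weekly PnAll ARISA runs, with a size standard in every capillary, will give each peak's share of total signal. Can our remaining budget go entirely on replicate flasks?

Review: Sizing drift is the familiar worry, but your internal standards cover that. More interesting is that one marker defines the whole measured population. This fails when unexamined bystanders share it, as when removing microglia through CX3CR1 also removes macrophages in sensory ganglia. In Arctic field samples, PnAll picks up *Fragilariopsis oceanica* at 190 bp, and possibly other polar genera. Unless peaks are classified, these dilute the true shares, and extra replicates merely repeat the bias.

However, primers can amplify another diatom only if its DNA is present. Your medium is sterile and your inocula contain just two identified algae, so the total belongs to them. Keep the denominator as proposed, and spend the money on independent flasks, divided equally between the temperatures.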